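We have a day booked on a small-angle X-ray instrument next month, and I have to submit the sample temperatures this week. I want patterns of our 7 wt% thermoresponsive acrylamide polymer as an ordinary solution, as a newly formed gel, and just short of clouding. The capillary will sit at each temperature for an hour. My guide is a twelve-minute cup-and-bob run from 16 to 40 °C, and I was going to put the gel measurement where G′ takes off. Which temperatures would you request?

Your proposed gel measurement could end up being made on a liquid, for two reasons that add together. The G′ rise in an associating solution can signal a pre-gel state, ahead of gelation and clouding. Also, your run averaged 2 °C/min, which in a bulky fixture can put features at falsely low temperatures. An hour-long hold won't reproduce that offset.

Spend most of your preparation on the temperature scale. Using new aliquots, since the associations take a long time to break up, record ramps at 1, 0.5 and 0.2 °C/min with your original oscillation settings. Line up their onsets with the one you have. The trend tells you which way the fast run erred, and the value on which the slow runs converge is the one to trust. If the slowest two disagree, reduce the rate again.

A likely, though undemonstrated, source of low readings is a sensor that takes longer to warm than the sample. At your speed, each 15 seconds of extra delay means half a degree. The picture is inconsistent from lab to lab, so put a thermocouple in your cup and see for yourself. Have the capillary holder's calibration checked too.

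After that, make sure the slow onset is unaffected by frequency between about 1 and 30 rad/s. Then step upward from it in half-degree holds, taking a frequency sweep at each. Gelation is where the ratio G″/G′, which is tan δ, loses its frequency dependence. Use that isothermal temperature directly, because the point where G′ overtakes G″ can be degrees away. Find the cloud point with holds as well, watching the transmitted light.

Request four temperatures. Put the first several degrees below the slow onset for the ordinary solution, and the second midway between onset and gelation to capture the pre-gel state. Put the third just above the gel point and the fourth just below the cloud point, provided your holds confirm that the sample gels while still clear.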